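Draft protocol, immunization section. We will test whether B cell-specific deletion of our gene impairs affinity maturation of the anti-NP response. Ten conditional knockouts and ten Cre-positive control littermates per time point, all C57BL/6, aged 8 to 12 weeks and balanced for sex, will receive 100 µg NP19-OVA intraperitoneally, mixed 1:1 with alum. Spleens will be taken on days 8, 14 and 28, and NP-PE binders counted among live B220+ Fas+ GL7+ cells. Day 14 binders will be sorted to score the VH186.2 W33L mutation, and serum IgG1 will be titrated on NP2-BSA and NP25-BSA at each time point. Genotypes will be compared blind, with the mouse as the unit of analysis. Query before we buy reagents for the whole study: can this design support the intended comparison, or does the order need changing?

The W33L readout depends on the strain, so I'll start there. The canonical VH186.2 response to NP needs the Igh b haplotype, and a BALB/c or mixed background could undermine it. These mice are all C57BL/6, so the readout fits. Could Cre itself mimic a phenotype, through toxicity or disruption of its host locus? It could against Cre-negative animals, but the controls are Cre-positive littermates.

Next I wonder about the immunogen. NP on a polysaccharide carrier would give little affinity maturation, but OVA recruits T cell help, and 100 µg in alum is a conventional way to raise splenic germinal centers and IgG1. Nineteen haptens per carrier is within the usual range, so I see no reason to expect avidity to erase selection. KLH might give a larger response, but nothing here requires one. Carrier antibodies shouldn't confuse detection either, since the probes use PE and BSA.

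Might a smaller response masquerade as poorer maturation? NP2 captures mainly high-affinity antibody and NP25 captures a broad range, so their ratio largely separates quality from quantity. The cell counts report response size separately. Sorting on NP-PE could favor better binders and soften a W33L difference, but the serum comparison doesn't depend on that gate.

Timing also holds up. Day 8 gives an early reference, W33L is normally well represented by day 14, and day 28 helps distinguish a delay from a lasting defect. Germinal centers may be waning by then, but serum remains informative. Taking spleens requires separate cohorts, which the draft provides. Ten mice per genotype at each point could miss a subtle effect but is reasonable for a substantial one, and analyzing by mouse avoids treating related sequences as independent replicates.

I'm confident this design supports the intended comparison. I would place the order as drafted and run the study as written.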